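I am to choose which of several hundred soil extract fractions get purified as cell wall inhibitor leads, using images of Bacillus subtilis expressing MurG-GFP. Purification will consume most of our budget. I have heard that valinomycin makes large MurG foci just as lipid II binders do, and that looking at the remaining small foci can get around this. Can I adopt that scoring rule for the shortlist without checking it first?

No. The patterns are real, but sorting unknown fractions by them is a promising idea that still has to earn my trust. All three reference drugs give large foci. Small foci persist with valinomycin and vanish with vancomycin, while nisin sends MurG into the cytosol. Valinomycin's small foci also dwindle with time, so I could mistake a late image for a wall hit.

I'll first treat exponential cells with 10 µg/mL valinomycin, 0.5 µg/mL vancomycin or 0.8 µg/mL nisin, adjusting to reduce growth by 50–70% without lysis. Valinomycin needs 300 mM KCl and a matched untreated culture. I'll add CCCP to see whether a second depolarizer looks similar. Then I'll score coded images from 10 and 30 minutes as small foci retained, small foci lost or cytosolic signal.

If the references separate, I can use that score as supporting evidence. If they don't, I'll drop it. Either way, purification money goes only to fractions that stop unclustered, membrane-bound GFP-MreB in overlays of frames 30 seconds apart.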